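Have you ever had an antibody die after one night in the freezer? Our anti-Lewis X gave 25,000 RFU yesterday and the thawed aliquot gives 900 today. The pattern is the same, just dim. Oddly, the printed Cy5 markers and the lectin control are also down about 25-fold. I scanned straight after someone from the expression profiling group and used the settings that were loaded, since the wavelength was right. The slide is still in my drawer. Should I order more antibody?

No, don't order more. This is almost certainly the scanner settings. The printed Cy5 markers don't depend on your antibody, yet they fell by the same factor, so the previous user probably left a lower PMT gain or laser power.

Rescan the slide with yesterday's gain, power and focus, which you can usually find in the image metadata or results header. Keep it dark and dry and do it today, since ozone fades Cy5. If the markers recover, your antibody signal should too.

If it stays dim, check the filter and slide orientation, then scan yesterday's slide. If that one is still bright, suspect fading on today's and repeat the assay. If both are dim, have the scanner checked. Save your own settings file to load each time.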